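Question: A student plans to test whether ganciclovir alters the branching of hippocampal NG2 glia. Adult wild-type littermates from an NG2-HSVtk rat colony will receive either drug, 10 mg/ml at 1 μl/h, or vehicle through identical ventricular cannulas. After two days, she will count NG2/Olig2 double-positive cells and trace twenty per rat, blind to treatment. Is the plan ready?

Model answer: Cannula injury could alter branching, but it is matched in the vehicle group. The plan also resembles one in which a persistent killer of dividing cells meets a population that divides to restore itself, so that each loss exposes more cells. In transgenic rats, this probably explains why the same infusion can remove about 85% of these glia in one day and over 99% in two. Labs' results are mixed, so anyone using carriers should check by counting.

That sequence requires HSVtk to activate the drug and kill both the first cells and their replacements. These rats are wild type and lack the enzyme, so it cannot begin.

The plan is ready. She should keep the two-day endpoint, section as she would for normal cell density, make her planned counts and tracings, and compare groups with the rat as the unit.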